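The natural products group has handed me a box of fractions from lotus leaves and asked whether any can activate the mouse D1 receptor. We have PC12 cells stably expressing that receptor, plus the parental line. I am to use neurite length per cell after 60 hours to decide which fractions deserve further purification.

Normally I would add fractions to routinely cultured cells and pick whatever beats the solvent control, but here that could discard active material. The host secretes dopamine, which appears to drive outgrowth through the introduced receptor even in a selected line. A modest activator may add little to cells that are already stimulated.

I will build up the screening stock under 10 µM haloperidol and leave that antagonist in at seeding. After a day, it has to be washed out well, or I may miss weak fractions. From then until imaging, all screening wells will contain 10 µM reserpine, which prevents vesicles from loading dopamine while leaving D1 free to respond. Each fraction's score will be its outgrowth under reserpine minus that of matched solvent under reserpine.

Short neurites could also mean sick cells, so each plate needs reserpine wells in which 10 µM SKF81297 restores growth. I will retest hits on parental cells to see whether they require the receptor.

Support for this scheme comes from one engineered line. I will try a control plate first and report hits without claiming a potency ranking.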